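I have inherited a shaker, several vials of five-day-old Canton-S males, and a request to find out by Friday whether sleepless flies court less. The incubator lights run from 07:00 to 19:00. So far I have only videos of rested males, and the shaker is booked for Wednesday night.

Courtship scores depend on how long males stay awake and when they are tested. Shaking from 19:00 to 07:00 should change little, 23:00 to 11:00 should reduce courtship, and sixteen hours should impair it severely. I'll extend my booking to cover 19:00-11:00, at 15 seconds per minute. Jostling could itself lower scores, so other males get equal total shaking from 03:00 to 11:00, at 30 seconds per minute. I'll test both beside rested males at 11:30. Better courtship after the shorter window would implicate sleep loss. The evidence is narrow, so Wednesday is my pilot.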